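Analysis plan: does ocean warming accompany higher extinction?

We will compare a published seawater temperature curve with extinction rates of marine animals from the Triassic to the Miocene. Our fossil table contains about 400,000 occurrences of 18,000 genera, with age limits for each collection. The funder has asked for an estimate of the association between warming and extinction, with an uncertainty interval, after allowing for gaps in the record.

The essential decision is to omit Gamma preservation heterogeneity (-mG) when estimating extinction times with PyRate's Gibbs sampler, which this many genera require. Together they can yield apparently settled replicates with conflicting preservation rates. Those rates govern how far extinctions fall beyond last appearances, so the temperature association could be distorted unpredictably.

Ten replicates, dated by collection and padded beyond both interval limits, will use the model favoured by -PPmodeltest and -pP 1.5 0. Runs will last 10 million iterations (10% burn-in), or longer until all effective sample sizes exceed 200.

Two checks will precede any climate analysis. Preservation rates must be consistent across replicates in every bin, with large differences tested by independent chains on the same ages. A subset must also reproduce Metropolis-Hastings estimates, as expected without -mG.

We will then feed -ginput mean times to LiteRate for better resolution, initially for 200 million iterations, and relate the pooled, converged, post-burn-in rates to temperature. We will note that the interval ignores preservation differences among lineages.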